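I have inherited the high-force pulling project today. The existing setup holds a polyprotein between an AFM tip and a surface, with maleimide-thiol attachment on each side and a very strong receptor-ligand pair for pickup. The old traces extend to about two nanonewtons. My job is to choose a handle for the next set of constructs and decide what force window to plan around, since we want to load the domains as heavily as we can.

Most people would reach for a covalent handle, and I nearly did. But what have my anchors been through? With reversible pickup they get tugged repeatedly, which likely hydrolyzes their rings into the sturdier open form. With covalent pickup, their first tug is their last, so my ceiling could drop.

I will therefore retain the receptor-ligand pair and the current window. If covalent capture becomes necessary, I will try opening the rings on both sides with mild base, check folding, and run untreated controls at matching loading rates, since this reasoning remains an inference.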